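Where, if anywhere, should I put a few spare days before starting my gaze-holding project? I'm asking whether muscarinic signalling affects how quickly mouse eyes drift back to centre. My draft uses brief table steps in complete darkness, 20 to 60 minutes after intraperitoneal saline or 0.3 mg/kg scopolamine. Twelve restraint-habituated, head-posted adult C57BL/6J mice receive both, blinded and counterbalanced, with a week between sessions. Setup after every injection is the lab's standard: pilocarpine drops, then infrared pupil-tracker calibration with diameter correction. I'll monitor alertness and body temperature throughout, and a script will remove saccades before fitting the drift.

Counterbalancing and a week's washout deal with order and carryover, while blinding and scripted saccade removal limit analyst bias. Darkness removes visual stabilisation. Scopolamine could alter arousal or temperature, but you are monitoring both, so none of these needs the spare days.

Is the setup really equivalent after the two injections? Both sessions include pilocarpine, which keeps the pupil small enough to track in darkness. But pilocarpine is a muscarinic agonist, and scopolamine blocks the receptors it acts on. The drops should constrict the pupil well after saline and may work poorly after scopolamine.

Could the tracker feel that difference? The pupil's centre shifts with its size, and diameter correction handles this within the calibrated range. It cannot be assumed to rescue a widely dilated pupil clipped by the eyelids, or one that expands beyond that range once the lights go out. The resulting position errors could alter fitted drift in just one condition.

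Suppose the tracking were perfect. An eye drop can still be a substantial dose for a mouse, and absorbed pilocarpine can reach the brain. Your saline session might then represent muscarinic stimulation, with scopolamine merely reversing it. A clean difference would not establish that the animal's own acetylcholine contributes to gaze holding. I cannot tell whether enough is absorbed at your dose, but normal alertness and temperature would not exclude it.

Would another miotic help? Physostigmine also enhances cholinergic signalling and is also opposed by scopolamine, while dim light would restore visual feedback. Both problems go away if the measurement no longer depends on the pupil.

I would spend the days establishing tracking without pilocarpine, using a small infrared-visible marker on the eye, applied identically in both sessions. Check in a couple of pilot mice that it stays put and gives stable calibration and unrestricted movements through the full recording window. If it does, run the crossover with that one change. If it does not, move to an implanted magnet and field sensor before starting the twelve animals.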